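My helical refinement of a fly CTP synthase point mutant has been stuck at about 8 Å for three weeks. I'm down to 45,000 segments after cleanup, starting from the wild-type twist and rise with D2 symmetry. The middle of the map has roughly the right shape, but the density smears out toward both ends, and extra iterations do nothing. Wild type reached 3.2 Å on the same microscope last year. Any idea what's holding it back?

My best bet is that the mutation has changed the twist or rise, and refinement is trapped near the wild-type values. Symmetry errors accumulate with distance from the box centre, giving a plausible middle and smeared ends. Your 45,000 segments should be enough to beat 8 Å.

The quickest test is to refine without helical symmetry. Run a single-particle ab initio job in C1, refine it, dock wild-type tetramers into neighbouring positions, and measure the rotation and translation between them. Check the hand, since ab initio maps can come out mirrored. If the values differ, restart from that map, searching about 10° and 5 Å either side of your measurements. Restore D2 only if the map supports it, with the twofold axes properly aligned, because a tilted or offset interface could have broken that symmetry too.

The next possibility is a looser interface that lets the filament bend or vary in twist. Run 2D classification with a box spanning four or five tetramers. Classes that stay sharp along their length favour wrong symmetry, while curved classes or fuzzy ends suggest flexibility. In that case, recentre on one tetramer, remove duplicates, and refine locally with a soft mask, subtracting the neighbours if needed. A second refinement centred on the interface will show the contact. This is also your best fallback, since it needs no helical parameters.

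If a single tetramer still looks blurred, suspect mixed conformations or segments centred at different points along the repeat. Classify into three or four classes without helical symmetry, allowing axial shifts of half a repeat. Use the stack from before any 3D cleanup, as sorting against wild type may have discarded your best mutant segments.

If even the best 2D classes lack secondary structure, check pixel size, CTF fits and ice thickness, then consider new grids with saturating substrates or CTP to favour one state.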